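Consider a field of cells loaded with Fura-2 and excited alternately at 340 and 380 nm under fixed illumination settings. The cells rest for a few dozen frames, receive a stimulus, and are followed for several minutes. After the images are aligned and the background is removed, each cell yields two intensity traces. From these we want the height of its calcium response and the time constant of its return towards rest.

Each intensity is the product of a calcium-dependent brightness S and a factor describing fading. Approximating the fading as exponential gives

F340(t) = S340(t)·exp(−k340·t) and F380(t) = S380(t)·exp(−k380·t).

Dividing one by the other gives

R(t) = Q(t)·exp(−bt),

where Q = S340/S380 is the ratio we want and b = k340 − k380. Fading therefore disappears only when the two rates match. They need not, and either may be larger.

Write Q as a resting value Q0 plus a response q(t). Subtracting the constant Q0 from the measurement leaves

q(t)·exp(−bt) + Q0·[exp(−bt) − 1].

The second term grows in size while the response dies away, so it does most damage to recovery and to small, late peaks. Positive b hastens the apparent recovery, and negative b delays it.

To find b, we need an interval where q is known to be zero. A quiet period before stimulation qualifies. The closing frames do not, because calcium frequently remains above rest, and using them would fold real response into b. The procedure follows.

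1. Average R over the cell-covered area to suppress noise, assuming the cells share a similar b.

2. Fit D(t) = a·exp(−bt) solely to frames preceding the stimulus.

3. Since D(0)/D(t) = exp(bt), recover each cell's Q at all times as R(t)·D(0)/D(t).

4. Estimate Q0 from that cell's corrected resting points, discarding those outside two standard deviations, and subtract it to obtain q.

5. Read the height A at the peak time tp, and obtain τ by fitting A·exp[−(t − tp)/τ] to the decline.

Both exponentials are approximations, so examine the residuals and verify that cells without a response remain flat. An error in b grows with extrapolation, which makes brief or active baselines unreliable. Conversely, when the total projected change in D is negligible against the smallest response, constant subtraction is adequate.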